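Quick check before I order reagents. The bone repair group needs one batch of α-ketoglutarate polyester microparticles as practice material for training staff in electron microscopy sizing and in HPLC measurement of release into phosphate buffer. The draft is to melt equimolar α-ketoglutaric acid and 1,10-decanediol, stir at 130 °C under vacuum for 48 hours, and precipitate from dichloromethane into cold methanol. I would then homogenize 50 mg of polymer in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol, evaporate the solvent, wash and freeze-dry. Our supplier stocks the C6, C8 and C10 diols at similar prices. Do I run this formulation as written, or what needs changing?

We need particles that hold their shape for imaging and release something measurable, so the useful check is whether either readout could mislead a trainee. Equimolar diacid and diol at 130 °C under vacuum should give a modest-length polyester without added catalyst, since the acid promotes its own esterification. Some diol evaporation or keto acid decomposition could limit chain length, but we have no molecular weight specification to meet.

The choice of diol bears on whether we recover a solid at all. Decanediol is the least volatile of the three and the most likely to give a hydrophobic polymer that precipitates in cold methanol and survives drying. A shorter diol might hydrolyse faster, but could give softer material and poorer recovery. Faster degradation might matter for delivery in bone, whereas it buys us little for practice.

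Under the microscope, dried polyvinyl alcohol could resemble product, and retained solvent could fuse particles into apparently larger ones. Our evaporation and washing steps already address both. Fifty milligrams per millilitre, dispersed into ten volumes of 2% stabiliser, is an ordinary emulsion recipe, and a broad size distribution is perfectly good material for learning to measure.

On the HPLC, early α-ketoglutarate could be leftover monomer instead of hydrolysis product. Methanol precipitation and aqueous washes should remove most of it, and any remaining burst is still the right analyte to quantify. A weak signal could reflect slow hydrolysis or release as soluble esters, but even a milligram of polymer per millilitre contains roughly three millimolar bound α-ketoglutarate, so a few percent release should be detectable.

Let's order the 1,10-decanediol and run the formulation as written. I am confident it is a sensible route to practice material for both exercises, and nothing needs changing.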